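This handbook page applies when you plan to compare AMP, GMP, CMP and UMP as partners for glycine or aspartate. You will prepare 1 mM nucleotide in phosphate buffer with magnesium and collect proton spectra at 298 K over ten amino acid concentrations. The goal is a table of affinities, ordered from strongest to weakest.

1. **Fit every resolved, nonexchanging proton separately.** AMP's H8 and H2 can disagree enough to reorder the table. Use δ = δ₀ + Δδmax·L/(Kd + L) for amino acid concentration L, switching to the quadratic form unless Kd far exceeds 1 mM.

2. **Plot log Kd against the largest shift change.** Include bootstrap intervals and mark saturation to expose poorly constrained curves.

3. **Keep conflicting large, saturating shifts separate.** They might reflect different processes. Report each, and verify pH, magnesium and referencing.

4. **Share one Kd when protons agree or only small or nearly linear shifts deviate.** This favors reliable signals. Retain individual δ₀ and Δδmax values, and tabulate the spread.

5. **Rerank with each proton excluded.** This reveals dependence on one signal. If no well-constrained curve remains, note that one proton carries the value.

Is this sure to give the right affinities? No. Shared fits match independent measurements for cyclodextrins and improve precision for proteins, but their accuracy for amino acid–nucleotide binding isn't established. Publish differences that exceed their uncertainty and withstand every informative exclusion. For reversals, name the proton and use a second technique.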